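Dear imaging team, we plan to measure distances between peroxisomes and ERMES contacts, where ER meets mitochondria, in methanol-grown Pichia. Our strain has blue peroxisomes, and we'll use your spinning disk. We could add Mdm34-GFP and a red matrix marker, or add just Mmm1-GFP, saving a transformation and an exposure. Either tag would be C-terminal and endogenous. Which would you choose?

The quicker design lets one protein define a contact, in a species where that definition may never have been tested. Markers often turn up in things other than those they are known for. Rat fat stromal cells being reprogrammed into myelin-forming cells, for instance, can display the identity marker O4 without fully converting. If Mmm1 likewise appears without a complete tether, some of your distances would be measured to contacts that don't exist.

We would build the Mdm34 strain. In baker's yeast, roughly one cell in four with C-terminally tagged Mmm1 has foci with no adjacent mitochondrion or detectable partner subunit, and neither growth nor mean counts need betray them. The cause is unknown, and we can only suspect it in Pichia. Take whole-cell stacks at 0.2–0.3 µm spacing, and measure from Mdm34 foci that border the matrix signal in individual slices. Should you need Mmm1 after all, keep the matrix marker, verify every focus, and report the fraction rejected.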